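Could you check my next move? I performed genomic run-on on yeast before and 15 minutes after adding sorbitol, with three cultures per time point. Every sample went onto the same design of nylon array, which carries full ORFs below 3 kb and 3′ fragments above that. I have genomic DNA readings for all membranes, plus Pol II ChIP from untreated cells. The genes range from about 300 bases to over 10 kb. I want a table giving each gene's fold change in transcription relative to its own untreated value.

Ordinary ratios will do the job. Gene length becomes a concern when run-on is used to say that one gene is transcribed faster than another. Even after division by genomic DNA, the signal drops with length more sharply than Pol II ChIP does, and such comparisons call for subtracting the gap between the assays' length curves within each probe design.

Your table compares each gene with itself. Its length and probe are identical at both times, so a constant bias factor b cancels: (b × treated rate)/(b × untreated rate) is the ratio you want. You can leave the ChIP data out.

Divide each spot by its genomic DNA reading from the same membrane. Normalize between samples as usual, choosing a scale that preserves any overall change in transcription under stress. Confirm that replicates agree, then calculate:

log2 fold change = mean log2 treated signal − mean log2 untreated signal

Flag spots near background, test the differences across cultures, and control the false discovery rate. Sorting by fold change is also fine, since the factor has already dropped out of every entry.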